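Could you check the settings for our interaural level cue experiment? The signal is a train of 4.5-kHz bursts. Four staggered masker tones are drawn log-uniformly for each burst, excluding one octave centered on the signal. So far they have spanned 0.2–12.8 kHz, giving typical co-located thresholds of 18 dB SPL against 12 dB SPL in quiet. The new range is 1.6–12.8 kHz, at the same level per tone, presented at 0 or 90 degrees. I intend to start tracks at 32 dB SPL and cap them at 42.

The usual forecast scales nearby energy by 10 log10(old width / new width), counting octaves outside the excluded band. Your five and two octaves give 4 dB, predicting a threshold of 22 dB SPL. Its flaw is assuming that the signal remains equally easy to distinguish from the masker. Once a few random tones are confined to three octaves around it, listeners can do as badly as with tones right at the signal frequency. Budget for about 20 dB, which puts thresholds near 38 dB SPL, above your start and barely below your cap.

First, provisionally start near 55 dB SPL and allow tracks to reach about 80, provided your equipment and exposure limits permit it.

Second, refer every threshold to that listener's quiet threshold. People with little masking now will probably shift most, and anyone already struggling may hardly move, so individual differences should shrink.

Third, run a reference with the four tones within a third of an octave of 4.5 kHz, preserving their level and timing. Treat the result as your initial prediction for the new co-located condition, and adjust starting levels to it. This check matters because 20 dB is a rough planning value with modest support.

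Fourth, mix blocks of both ranges within each listener so that practice affects them equally. Add ten tones across the old range, which gives the same two tones per octave as the new one. This helps show whether density or bandwidth drives the change.

Fifth, calculate release as the 0-degree threshold minus the 90-degree threshold, separately for each range. Reusing the old baseline could make separation appear harmful.

Finally, inspect individual data before interpreting a small release. Your broad masker typically leaves just 6 dB to remove. The new one should leave much more, although high-frequency maskers can mask strongly and still yield little spatial benefit.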